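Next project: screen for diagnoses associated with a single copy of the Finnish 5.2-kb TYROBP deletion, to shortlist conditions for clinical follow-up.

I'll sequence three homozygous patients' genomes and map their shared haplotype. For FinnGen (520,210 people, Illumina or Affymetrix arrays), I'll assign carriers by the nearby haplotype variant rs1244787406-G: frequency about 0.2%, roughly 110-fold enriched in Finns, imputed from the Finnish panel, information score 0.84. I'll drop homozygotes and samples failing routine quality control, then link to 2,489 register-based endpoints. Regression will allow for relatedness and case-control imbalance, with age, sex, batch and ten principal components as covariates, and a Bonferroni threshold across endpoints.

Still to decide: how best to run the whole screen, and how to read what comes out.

At 0.2% allele frequency, I expect roughly 2,100 heterozygotes and two homozygotes. Could many lack the deletion? An information score of 0.84 leaves about 1,750 carriers' worth of information, although it doesn't measure linkage to the deletion. Nasu-Hakola disease affects roughly two per million Finns, implying a deletion frequency near 0.14%, reassuringly close for a founder haplotype marker. Even if a quarter of assigned carriers were wrong, a true risk ratio of 2 would become about 1.75. That costs some power but shouldn't invent associations.

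What runs out sooner is cases. The threshold is about 0.00002. An endpoint affecting 5% gives roughly 100 expected carrier cases, enough to detect odds ratios around 1.6. At 1%, I have about 20 and need around 2.5, while at 0.1% only very large effects will show.

I would run the screen as planned, using SAIGE or REGENIE with saddlepoint or Firth correction, and report carrier case counts beside effect sizes. I would group overlapping diagnoses and read hits as credible, possibly slightly diluted associations with the deletion haplotype, while rare-endpoint nulls say little. Follow-up should include breakpoint PCR in a subset of carriers and a check of neighbouring variants.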